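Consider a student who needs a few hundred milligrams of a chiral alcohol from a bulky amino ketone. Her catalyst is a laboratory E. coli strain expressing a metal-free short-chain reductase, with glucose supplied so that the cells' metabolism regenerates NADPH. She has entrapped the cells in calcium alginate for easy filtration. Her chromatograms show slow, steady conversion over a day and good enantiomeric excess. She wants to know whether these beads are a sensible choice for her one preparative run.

A slow ketone and a single run should make you think about the gelling ion. When Candida parapsilosis reduces such ketones using isopropanol, choosing calcium out of habit can cost a good deal of conversion, and fresh zinc beads are the first thing to try. The reason is unsettled, but that yeast has a zinc enzyme that can both reduce the ketone and regenerate NADH. It may benefit from the metal while hardly needing the cell to be alive.

Now look at what our student is using. Her reductase contains no metal, so there is no zinc site to support. Her cofactor also comes from glucose metabolism, which a long soak in zinc chloride could damage. She has no grounds for expecting the yeast's ranking to carry over, and calcium is the sensible choice.

She should therefore make her beads as before, keep the same biomass per unit of ketone, and supply enough glucose. She can then follow conversion until it levels off, confirm the enantiomeric excess, filter off the beads and isolate her alcohol.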